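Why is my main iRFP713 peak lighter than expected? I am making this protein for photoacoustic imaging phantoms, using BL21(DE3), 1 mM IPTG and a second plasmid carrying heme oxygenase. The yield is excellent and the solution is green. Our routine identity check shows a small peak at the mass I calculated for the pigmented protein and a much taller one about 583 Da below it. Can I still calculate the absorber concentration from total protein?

No, that would overestimate it. The lighter peak is protein without biliverdin, and a minority of loaded chains is enough to color the tube. Strong induction probably produces chains faster than the oxygenase can provide pigment.

Using denaturing intact-protein LC-MS, combine all scans in which either species elutes and deconvolute them. Divide the heavier peak's intensity by the sum of the two. Assuming comparable ionization, multiplying this fraction by your chain concentration gives the concentration of covalently bound absorber.

To improve it, turn expression down. Compare 1 mM with 0.1 mM IPTG, going lower if expression barely changes, and judge by loaded fraction alongside yield. With smURFP, tenfold less arabinose can turn a mostly empty preparation into a mostly filled one, beyond one pigment per dimer. The evidence is narrow, so your protein and promoter need their own titration.

You can then try giving the better batch a tenfold molar excess of biliverdin for 24 hours at 37 °C. Repurify it and confirm that the lighter peak has dropped.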